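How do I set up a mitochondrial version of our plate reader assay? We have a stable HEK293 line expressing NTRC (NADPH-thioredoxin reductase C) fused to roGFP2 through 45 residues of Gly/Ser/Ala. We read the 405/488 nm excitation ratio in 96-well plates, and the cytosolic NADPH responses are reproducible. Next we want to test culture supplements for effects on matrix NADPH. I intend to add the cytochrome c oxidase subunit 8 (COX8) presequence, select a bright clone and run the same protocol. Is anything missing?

Adding a presequence to a validated sensor is the usual route, but yours may then stay in the cytosol. A 45-residue linker can block mitochondrial accumulation of this fusion while leaving it fluorescent. Your reader sums light from the whole well, so you could select a bright clone and record cytosolic NADPH without noticing.

Change the linker before making the line.

1. Build COX8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. At this length the sensor reaches mitochondria and keeps essentially the same NADPH response in vitro. The ordinary presequence is enough.

2. Order the 45-residue version alongside it with the same presequence. Stronger presequences and new linker compositions are untested extras, so don't rely on them.

3. Image both against a mitochondrial marker before using the reader. Diffuse cytosolic fluorescence indicates a targeting problem, while darkness could also mean poor expression or degradation. Use protease protection if you need proof of matrix localization.

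4. Keep a variant that both localizes and senses. Test the purified dimer with NADPH, since the monomer is unresponsive, and perturb NADPH supply in cells. Make a control with the same linker and all four NTRC active-site cysteines changed to serines. Dithiothreitol and peroxide responses cannot prove sensing, because roGFP2 gives them in that control too.

5. Calibrate the 405/488 nm ratio by fully reducing and oxidizing the sensor within the mitochondria. Read untreated wells at every time point, because the signal can drift toward oxidation in nutrient-poor buffer.

The targeting evidence is qualitative and limited to this sensor and two linkers. The mechanism is unknown, and exact sequence could matter as well as length. Treat 30 residues as a starting point, and let your own images settle the choice.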